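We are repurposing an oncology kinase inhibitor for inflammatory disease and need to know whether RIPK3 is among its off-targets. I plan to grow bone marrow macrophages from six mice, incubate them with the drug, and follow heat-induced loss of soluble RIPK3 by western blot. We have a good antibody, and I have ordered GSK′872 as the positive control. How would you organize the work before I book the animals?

Order recombinant mouse RIPK3 kinase domain first, and let it answer the question. Although GSK′872 binds that domain, even 20 µM leaves the cellular melting curve of endogenous RIPK3 on top of vehicle. Your drug could bind and look equally inactive.

Mix 6–12 µg protein with SYPRO Orange in 25 µl. Include vehicle, 30 µM GSK′872, and threefold dilutions of your drug from 30 µM. Heat from 25 to 80 °C at 1 °C per minute, cut each trace after its peak, fit a Boltzmann sigmoid, and subtract the vehicle melting temperature.

Then measure ADP production with 10 nM RIPK3 and 10 µM ATP over four hours, taking 1 µM GSK′872 as complete inhibition. A shift plus inhibition identifies a biochemical off-target. Absence of both argues against one, provided GSK′872 responded.

The cellular evidence comes from only a few cell lines, so you could check spare macrophages across 49–57 °C. Pursue any reproducible shift, but draw no conclusion from an unchanged curve unless a known ligand moves RIPK3 in those cells.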